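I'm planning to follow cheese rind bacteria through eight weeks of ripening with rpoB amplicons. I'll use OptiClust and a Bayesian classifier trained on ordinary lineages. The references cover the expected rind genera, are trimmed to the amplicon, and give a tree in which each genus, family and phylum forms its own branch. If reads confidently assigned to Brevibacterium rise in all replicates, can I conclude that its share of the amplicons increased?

You're naming organisms from a protein-coding gene, which can go badly when the gene's ancestry departs from its carriers'. Similar references then bear unrelated names and probably divide the classifier's votes. That is the suggested reason why many nrfA OTUs stop at Bacteria unless every rank is prefixed with a gene clade.

It requires a disagreement between the trees, however, and your branches coincide with your taxa. The references nearest to a Brevibacterium read are themselves called Brevibacterium, so their votes add together. Clade prefixes would repeat what the names already say.

Keep the ordinary lineages and your normal bootstrap cutoff. Sum the reads by genus, test the trend across replicates, and report a consistent rise as an increased share for Brevibacterium.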